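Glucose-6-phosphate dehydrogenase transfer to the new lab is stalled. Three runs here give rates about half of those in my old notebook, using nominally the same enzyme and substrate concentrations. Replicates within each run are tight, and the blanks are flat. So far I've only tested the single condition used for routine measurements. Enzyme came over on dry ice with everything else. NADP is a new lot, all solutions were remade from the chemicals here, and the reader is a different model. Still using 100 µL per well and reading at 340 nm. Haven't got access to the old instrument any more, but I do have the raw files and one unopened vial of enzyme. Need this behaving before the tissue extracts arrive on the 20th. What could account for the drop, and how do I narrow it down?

My best bet is optical path length. In a standard 96-well plate, 100 µL gives about 0.3 cm, so different path correction or a switch from half-area plates could explain the drop. Check the old files for plate type, correction, temperature and raw slopes. Then read 100 µL of fresh 200 µM NADPH, expecting about 0.37 above blank uncorrected, or 1.24 corrected to 1 cm. Use that response to convert your rates, and compare both datasets in µmol/min.

If the gap survives, suspect reaction conditions, then enzyme damage, then substrates. Running 10 °C cooler can roughly halve the rate, so measure the temperature in a well and prewarm the plate. Check the buffer pH at that temperature, the magnesium, and the salt and hydrate forms used in your weighings.

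One plate can test the rest. Compare the current enzyme with the unopened vial, each diluted freshly in buffer with 1 mg/mL BSA, at routine conditions and with NADP and glucose-6-phosphate raised fivefold separately. If the unopened vial restores the rate, switch to it. If extra substrate does, remake that stock. Both vials could have suffered in transit, especially if they are ammonium sulfate suspensions, which shouldn't be frozen, so order a replacement now.

Should the old number remain elusive, you can still run the extracts with saturating substrates, rates proportional to enzyme amount, and an NADPH curve and control enzyme on each plate.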